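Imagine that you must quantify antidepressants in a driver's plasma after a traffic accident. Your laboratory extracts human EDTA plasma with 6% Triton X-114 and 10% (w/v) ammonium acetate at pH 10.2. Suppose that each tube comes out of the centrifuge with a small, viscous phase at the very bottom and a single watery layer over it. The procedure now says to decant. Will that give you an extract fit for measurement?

Let us recall when pouring goes wrong. Salt increases the density of water, and sufficiently salty water sinks below the surfactant-rich phase. Near neutral pH, with 20–30% ammonium acetate, you can end up with three layers and your extract in the middle. Pour off the top, and the bottom layer remains to dilute it. You have only about 100 microlitres of extract from each millilitre, so small leftovers count. Faced with such a tube, you would first try a microsyringe on the lower layer and check what you had gained.

Now look at our tubes. The viscous phase is at the very bottom, under one aqueous layer, just as we expect at 10% salt. There is nothing beneath it to be left behind. Ordinary decanting is correct.

Here is the whole preparation. Measure out 250 microlitres of plasma and add 50 microlitres of internal standard. Add 300 microlitres of 20% Triton X-114, 400 microlitres of 25% ammonia and 100 milligrams of ammonium acetate. That makes about a millilitre at pH 10.2. Vortex for five minutes, hold at 60 degrees Celsius for twenty minutes, and centrifuge at 10,000 g for five minutes at 25 degrees. Decant, and dilute the retained phase with 500 microlitres of ethanol. Treat the calibrators and controls in the same way.

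Some of you will want to add more salt for such an important sample. Near neutral pH, doubling it brings only about a tenth more drug on average, and tripling it brings less than you started with. The larger gain, roughly a third, comes from raising the pH to about 10, and this procedure already does that.

So leave the procedure as it stands. Pour off the aqueous layer, add the ethanol and measure the driver's sample.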